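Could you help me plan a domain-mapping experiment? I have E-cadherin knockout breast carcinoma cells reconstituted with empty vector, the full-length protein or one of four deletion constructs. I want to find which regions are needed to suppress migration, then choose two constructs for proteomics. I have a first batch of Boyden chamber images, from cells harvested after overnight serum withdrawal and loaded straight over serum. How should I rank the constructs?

Rerun the chambers before ranking anything. Just-harvested cells lack junctions, so even full-length E-cadherin may resemble empty vector, making functional constructs look defective.

Plate every line at roughly 120,000 cells/cm² and do the serum withdrawal on the membrane, allowing 12 hours with both compartments serum-free. Confirm that the full-length cells have E-cadherin along their contacts, since starvation does not produce junctions in every line. Only then transfer the inserts to attractant. Divide each count by that experiment's full-length count, and rank the deletions once full-length and empty vector clearly separate.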